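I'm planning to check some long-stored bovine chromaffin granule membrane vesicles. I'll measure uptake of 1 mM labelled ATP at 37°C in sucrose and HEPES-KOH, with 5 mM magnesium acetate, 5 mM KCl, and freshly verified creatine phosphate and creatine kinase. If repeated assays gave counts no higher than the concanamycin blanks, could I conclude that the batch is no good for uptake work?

Best answer: With only one recipe, it's fair to ask whether the medium could silence healthy material. Supporting salts far outnumber the proteins, so slight interference can become serious. These vesicles can look dead in excess chloride despite keeping most of their membrane potential. Nobody knows why, but their preferred chloride concentration increases with ATP, so a recipe needs adjusting when ATP changes.

For that to fool you, your chloride would have to be mismatched to your ATP. It isn't: 5 mM is right at the peak for 1 mM ATP. You also aren't adding sulfate, phosphate or phosphoenolpyruvate, each of which would depress uptake.

So yes. Run the assay as written, and if uptake doesn't exceed the blanks, record the batch as inactive and prepare another.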